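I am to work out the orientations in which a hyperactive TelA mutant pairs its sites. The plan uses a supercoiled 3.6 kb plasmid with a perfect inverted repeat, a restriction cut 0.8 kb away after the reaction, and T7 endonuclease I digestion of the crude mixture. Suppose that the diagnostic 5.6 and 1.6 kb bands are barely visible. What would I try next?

My information lies in which pieces stay connected after cutting, and I'm trusting a symmetric substrate to be cut like an asymmetric one. Wherever a readout depends on surviving connections, extra cuts erase the signal just as thoroughly as too few cuts fail to release it.

Those two bands are like arms joined in pairs. If I read their faintness as underdigestion, I'd add enzyme and perhaps lose what remains. If I read it as rare pairing, I might invent an orientation preference.

In fact, this nuclease mostly reduces such TelA junctions to lone arms, apparently cutting all four strands, even with 3 units for 10 minutes at 30 °C. I should therefore look for strong 2.8 and 0.8 kb bands. Symmetry may explain this, but recloning is a gamble. One asymmetric position between the scissile phosphates changes essentially nothing, and with three, the same plasmid can give either pattern, for unknown reasons.

I'll first purify each slow species, confirm that it lacks free arms without nuclease, and check that the nuclease leaves unreacted linear DNA whole. Since overdigestion hasn't been excluded, I'll then try less enzyme and a time course, looking for 5.6, 3.6 and 1.6 kb. If I still get only single arms, I'll record orientation as undetermined.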